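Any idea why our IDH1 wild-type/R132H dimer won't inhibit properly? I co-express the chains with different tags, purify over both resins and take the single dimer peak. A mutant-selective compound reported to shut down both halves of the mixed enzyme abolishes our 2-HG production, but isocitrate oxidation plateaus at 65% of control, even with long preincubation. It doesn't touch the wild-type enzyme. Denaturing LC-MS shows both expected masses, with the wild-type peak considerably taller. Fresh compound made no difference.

Your prep probably contains wild-type homodimer, even after both resins. It would co-elute on gel filtration, oxidise isocitrate and ignore the compound, while making essentially no 2-HG. The taller wild-type peak fits, since a pure heterodimer should be 1:1, although different tags can skew ionisation.

Check the molar ratio R of wild-type to mutant by LC-UV, or Coomassie if the chains separate. If only these two dimers are present, the heterodimer fraction is 2/(R + 1), so 3:1 means half is homodimer. Then recapture an aliquot through the mutant chain's tag, wash thoroughly and assay both fractions immediately. Resistant activity in the flow-through and a lower plateau in the eluate would confirm it. A modest contamination can dominate, because the wild-type homodimer is the more active enzyme. Assay pure wild-type under matched conditions to estimate its share before assigning any rate to the heterodimer.

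If recapture cures it, the cause was probably carryover. Put the mutant-tag resin last, load lightly, wash with about 20 column volumes and favour mutant expression. If resistance returns on standing, subunits are exchanging, so assay freshly eluted protein or try a single-chain tethered dimer, rechecking its composition. Exchange alone wouldn't explain an overall excess of wild-type chain.

If verified 1:1 material still plateaus, and native MS shows it is heterodimer, the wild-type half may really stay active under your conditions. Many of these inhibitors compete with magnesium and substrate, so match the published concentrations, then titrate both down. Should the plateau survive that, report partial inhibition and use 2-HG production for potency.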